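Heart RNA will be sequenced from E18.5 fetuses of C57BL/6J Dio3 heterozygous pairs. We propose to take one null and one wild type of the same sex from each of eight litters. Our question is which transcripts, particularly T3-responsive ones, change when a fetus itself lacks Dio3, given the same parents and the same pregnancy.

Wild-type littermates will serve as controls. They would be insufficient alone if we were asking whether these fetuses develop normally. Around E14.5, this cross yields underweight fetuses of every genotype and some wild types with heart or palate defects, so that question requires matched litters from wild-type parents.

Our question concerns only the contribution of a fetus's own genotype within a pregnancy. Sibling pairs hold the parents and the pregnancy constant, whatever causes the changes that they share. Littermates are also sufficient to detect the nulls' increased T3-responsive expression at E18.5.

Both members of each pair will be dissected, extracted and sequenced in the same batch, under coded identifiers. We will model read counts with terms for litter and genotype, giving eight paired comparisons. The litter term also absorbs sex, since each pair is matched for it. We will test the genotype term at a false discovery rate of 5% and report fold changes as null relative to wild-type littermate. The study will go ahead with intercross litters alone.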